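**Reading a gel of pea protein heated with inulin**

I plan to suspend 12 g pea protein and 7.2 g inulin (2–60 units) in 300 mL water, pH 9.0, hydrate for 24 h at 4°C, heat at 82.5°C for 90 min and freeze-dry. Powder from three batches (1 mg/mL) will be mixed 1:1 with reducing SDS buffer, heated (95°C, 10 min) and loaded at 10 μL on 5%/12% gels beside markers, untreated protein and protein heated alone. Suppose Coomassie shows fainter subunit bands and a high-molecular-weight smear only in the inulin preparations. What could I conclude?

The obvious reading is that heating with inulin has converted some pea subunits into larger, covalently linked products. The smear survives hot SDS and reducing agent, which disrupt noncovalent and disulfide-linked aggregates, and it is absent from protein heated alone.

Could unattached inulin produce it by holding protein near the wells? That would require a viscous sample or strong binding in SDS. Each lane receives only about 2 μg of inulin at roughly 0.2 mg/mL, far too dilute to thicken or gel. These short, neutral chains also have little affinity for SDS-coated protein and do not stain with Coomassie, so free inulin is not a credible cause.

Inulin does make up 37.5% of the powder, so compare band intensities at equal protein loading, since equal powder masses would give fainter bands anyway. That dilution cannot create a smear.

The reading therefore holds. You can conclude that inulin-dependent covalent products formed, consistent with Maillard conjugation and possibly accompanying cross-linking, although the gel does not measure how much inulin is attached.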